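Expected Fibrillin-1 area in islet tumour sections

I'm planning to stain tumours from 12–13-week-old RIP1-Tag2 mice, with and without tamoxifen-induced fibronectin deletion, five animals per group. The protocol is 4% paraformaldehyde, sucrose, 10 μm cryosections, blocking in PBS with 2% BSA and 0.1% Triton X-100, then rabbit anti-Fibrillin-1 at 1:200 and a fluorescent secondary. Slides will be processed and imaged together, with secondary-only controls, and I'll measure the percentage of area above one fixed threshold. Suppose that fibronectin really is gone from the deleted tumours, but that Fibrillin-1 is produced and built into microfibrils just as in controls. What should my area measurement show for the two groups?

What I'm physically measuring is the fraction of the section with enough accessible Fibrillin-1 epitope to cross my threshold. That doesn't specifically mean microfibrils, so I should ask what else could contribute. Triton, along with sectioning itself, lets the antibody reach protein inside cells. If assembly failed altogether, retained protein might still give signal, and the secondary-only control wouldn't reveal its location.

But I'm supposing that production and assembly are both unchanged. The intracellular pool should then be similar in the two groups, and probably small beside the accumulated matrix. To create a difference, it would have to change enough to push a substantial area across the threshold in just one group, and nothing here suggests that. It could limit how I interpret an unknown sample, but it doesn't alter this prediction.

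Could losing fibronectin change detection without changing the microfibrils? The two proteins associate, so removing one might expose epitopes on the other. That would need to turn many dim fibres into positive ones. With the same fixation and thin sections, and with dense fibres probably already above threshold, I'd expect a minor effect at most. Staining and imaging everything together also makes one fixed threshold reasonable. Although fibronectin helps fibrillin assemble in cultured cells, my premise already rules out that dependence here.

So I should see about the same percentage of Fibrillin-1-positive area in deleted and control tumours, with ordinary scatter between animals and a deleted-to-control ratio near one. I'd expect similar fibrillar staining, mainly around vessels and in the capsule and stroma, with little signal in the secondary-only sections. The protocol should report the preserved Fibrillin-1 correctly.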